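A marker is only known to be exclusive among the cells that somebody examined. Today's reading gave me two examples.

Immunologists count mouse innate lymphoid cells with a reporter that records use of the gene Rorc. The far commoner T cells carry it too, and those showing little receptor escape exclusion, so the count can swell severalfold.

Smooth muscle actin identifies activated fibroblasts in injured mammalian hearts. Yet when an inhibitor blocks regeneration in a cut zebrafish heart, the extra stained cells lack a fibroblast reporter. In both cases, one population gets the credit for another.

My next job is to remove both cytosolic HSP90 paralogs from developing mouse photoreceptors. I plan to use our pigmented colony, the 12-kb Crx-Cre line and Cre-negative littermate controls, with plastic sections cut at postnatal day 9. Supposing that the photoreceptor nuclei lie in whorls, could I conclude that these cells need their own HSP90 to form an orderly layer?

That conclusion lets one genetic label define which cells I have changed. Any others that it reaches will contribute effects under the wrong name. My promoter corresponds to the reporter or the stain, and my unintended cells are the retinal pigment epithelium (RPE) and parts of the brain, where this line also recombines. They need HSP90 too, so I would overstate its job in photoreceptors. Unlike a miscount, this can't be repaired with another stain.

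So no. With the 219-kb BAC-Crx-Cre, the same deletion preserves layering and growth, although outer segments still fail to form. The 12-kb line brings whorls, stunting and early death. RPE deletion probably explains the whorls, though Cre timing or efficiency could contribute.

I'll request the BAC line, confirm the construct, and cross it to a tdTomato reporter, looking for labelled photoreceptors and unlabelled RPE. Then I'll confirm protein loss on sections and judge layering in those knockouts at day 9.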